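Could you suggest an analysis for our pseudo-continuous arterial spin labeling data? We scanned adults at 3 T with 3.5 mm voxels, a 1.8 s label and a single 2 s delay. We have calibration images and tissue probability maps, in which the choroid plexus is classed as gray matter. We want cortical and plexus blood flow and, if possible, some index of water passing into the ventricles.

Include cerebrospinal fluid (CSF) in a partial volume regression. Within each 5×5 window, regress the difference signal on gray, white and CSF fractions with no intercept, and convert the gray coefficient to flow. Label reaches CSF at your timing, so the standard two-tissue version overstates cortex by roughly 10% and plexus by roughly 30%. Validation is thin and single-delay gains may be smaller, so run both versions. The CSF coefficient cannot supply your index, because arterial signal contaminates it. Measuring exchange requires echo times around 1.3–1.8 s.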